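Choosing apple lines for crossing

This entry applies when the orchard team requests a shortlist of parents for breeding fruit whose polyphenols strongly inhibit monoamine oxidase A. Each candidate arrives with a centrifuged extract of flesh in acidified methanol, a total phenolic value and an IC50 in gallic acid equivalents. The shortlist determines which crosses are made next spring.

1. Separate out protein before ranking, using non-denaturing gel filtration. These extracts can retain thaumatin-like protein, whose fraction inhibits the enzyme, so crude rankings could select the wrong trait.

2. Collect well beyond one column volume, because polyphenols cling to the resin.

3. Compare each line's extract and pools on Coomassie-stained SDS-PAGE, since carryover across cultivars is uncertain. Polyphenol pools must lack the band near 33 kDa.

4. Assay extract, protein and pools against matched blanks to locate the activity.

5. Shortlist on the polyphenol pools' potency, using freshly measured phenolics, because separation changes their concentration.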